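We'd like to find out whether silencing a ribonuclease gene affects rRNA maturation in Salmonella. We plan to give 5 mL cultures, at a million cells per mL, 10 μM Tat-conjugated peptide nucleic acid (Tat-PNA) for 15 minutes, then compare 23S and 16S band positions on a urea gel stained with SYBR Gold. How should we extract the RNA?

Yield is the usual concern with such dilute cultures, but five million cells are enough for that stain. What concerns me is that the cells will enter the extraction along with something you have added. A method that behaves on untreated material can behave differently after treatment, and because only treated samples are affected, the fault passes for biology.

Your evidence for altered maturation would be a displaced band, and the choice of lysis can produce just that. After this Tat-PNA treatment, hot formamide extraction markedly shifts the apparent sizes of 23S and 16S, even with column cleanup. Lysozyme lysis with the same columns gives normal bands. Nobody knows why, and neither free Tat nor conjugates of the carriers KFF and RXR at 5 μM are known to do it.

Stop treatment with RNAprotect Bacteria for 10 minutes, then pellet at 21,000 × g for 20 minutes at 4°C. Lyse for 5 minutes at room temperature in TE, pH 8.0, with 0.5 mg/mL lysozyme. Add 3.5 volumes of RLT buffer, bring ethanol to 60%, and purify on miRNeasy columns. Validate this with each intact conjugate, and make sure scrambled Tat-PNA bands align with untreated ones before interpreting the knockdown.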